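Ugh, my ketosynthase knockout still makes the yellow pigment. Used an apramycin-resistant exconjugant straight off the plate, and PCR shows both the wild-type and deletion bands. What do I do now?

You almost certainly have a single crossover, with the plasmid integrated beside an intact gene, so the pigment tells you nothing yet. A mixed colony or a still-replicating plasmid would also give both bands, and the same cleanup handles all three.

1. Grow several exconjugants through two or three rounds of sporulation without antibiotic. For a temperature-sensitive vector such as pKC1139, first force integration at 37 to 39 °C with apramycin. Keep nalidixic acid in the first round, because surviving E. coli donor can supply the deletion band.
2. Plate diluted, filtered spores and patch 100 to 200 single colonies with and without selection.
3. If apramycin resistance is on the backbone, pick sensitive colonies, which will include both deletions and revertants. If it replaces the gene, pick resistant colonies that have lost the backbone marker.
4. Run PCR with primers outside the homology arms and a pair inside the deleted segment, alongside wild-type DNA. You want only the mutant product and no internal band.
5. Compare three independent mutants with the parent by LC-MS.

If no double crossovers appear, passage again and screen more, then consider longer arms or CRISPR editing. If a clean mutant stays yellow, check that it is the same compound before targeting another cluster.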